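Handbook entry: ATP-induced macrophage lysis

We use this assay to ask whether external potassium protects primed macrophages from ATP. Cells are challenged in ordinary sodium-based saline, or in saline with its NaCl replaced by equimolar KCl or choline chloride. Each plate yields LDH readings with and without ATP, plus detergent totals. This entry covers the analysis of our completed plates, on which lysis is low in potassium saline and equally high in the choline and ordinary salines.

1. Look at the control first. Comparison salts that protect strongly, as in amoebic killing assays, can conceal potassium's advantage and make full concentration curves necessary. Here choline matches ordinary saline, so one concentration is enough.
2. Calculate percent lysis as 100 × (ATP − untreated)/(detergent − untreated) within each saline, because background leakage can vary between buffers.
3. Compare potassium with choline across independent preparations, since both replace the same amount of sodium.
4. Record a consistent reduction as selective protection by potassium, because removing sodium alone had no effect.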